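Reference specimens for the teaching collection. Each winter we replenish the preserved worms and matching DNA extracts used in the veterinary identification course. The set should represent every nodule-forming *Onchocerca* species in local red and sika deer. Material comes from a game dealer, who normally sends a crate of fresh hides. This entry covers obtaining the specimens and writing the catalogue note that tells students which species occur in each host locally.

A crate of hides holds only what came away during skinning. In red deer that includes *O. jakutensis* nodules, while *O. flexuosa* usually remains in the fascia of the back muscles. Ordering more crates may therefore never complete the set.

1. Collect at the dealer's from paired hides and untrimmed carcasses, because each surface can yield a different species.
2. Check the inner hide, especially over the lower back and thighs, then the carcass fascia from shoulder blades to sacrum and the thighs. These are the likeliest sites.
3. Label specimens with host, animal, surface and region, and list unsearched surfaces, so that gaps stay visible.
4. Confirm names by morphology and nd5 or cox1, since position is an unreliable guide.
5. Tally species by surface separately for each host. Observations in red deer are few, and sika may not follow them.
6. In years with hides alone, catalogue *O. flexuosa* as "not adequately sampled", since it could still be common. Derive no prevalence from deer picked for their nodules.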